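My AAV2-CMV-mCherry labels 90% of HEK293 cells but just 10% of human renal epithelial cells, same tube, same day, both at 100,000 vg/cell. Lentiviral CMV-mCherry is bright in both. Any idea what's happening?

Most likely it's the capsid, and I'd try AAV6. Renal epithelial cells take up or process AAV2 less efficiently than HEK293, which are unusually permissive, partly because their adenoviral E1 genes help expression. Your controls show that the stock works and that CMV-mCherry is fine in renal cells.

AAV6 can label most cultured human renal epithelial cells at your dose within three days. Cell sources may differ, so compare it with AAV2, and optionally AAV-DJ, using the same cassette and dose. Meanwhile, read your plate again at day seven to check for slow second-strand synthesis. If labelling climbs substantially, wait longer or use self-complementary AAV. If it stays flat, suspect entry or trafficking.

Transduce subconfluent cells in a small volume of serum-free medium for four hours, then top up. Check that your renal medium contains no heparin, which blocks AAV2. If you don't specifically need AAV and integration is acceptable, use the lentivirus.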